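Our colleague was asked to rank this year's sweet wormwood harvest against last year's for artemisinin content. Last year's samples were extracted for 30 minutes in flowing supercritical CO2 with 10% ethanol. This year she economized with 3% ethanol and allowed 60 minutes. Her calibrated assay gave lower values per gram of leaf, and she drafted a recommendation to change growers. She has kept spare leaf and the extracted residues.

A weaker extraction fluid can reach a lower plateau from identical leaves, so doubling the time does not establish that these harvests were measured comparably. The apparent decline could belong to the method.

She should first re-extract the residues with 10% ethanol. A fresh release of artemisinin would show that her runs left product behind.

Next she should split one homogenized sample between the two settings and collect replicated, timed fractions for at least an hour. She should plot cumulative yield per gram, without normalizing to endpoints, against F = flow × time / leaf mass. Fitting Y = A × (1 − exp(−kF)) separately gives each setting's plateau. Her method's relative recovery is the 30-minute yield ratio, weak over strong, times the weak curve's own gain from 30 to 60 minutes.

This needs checking because the evidence goes both ways. If the weak curve catches up, her comparison stands. If it stays low, she should reassay this year's leaf by the original method before anyone judges the grower.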